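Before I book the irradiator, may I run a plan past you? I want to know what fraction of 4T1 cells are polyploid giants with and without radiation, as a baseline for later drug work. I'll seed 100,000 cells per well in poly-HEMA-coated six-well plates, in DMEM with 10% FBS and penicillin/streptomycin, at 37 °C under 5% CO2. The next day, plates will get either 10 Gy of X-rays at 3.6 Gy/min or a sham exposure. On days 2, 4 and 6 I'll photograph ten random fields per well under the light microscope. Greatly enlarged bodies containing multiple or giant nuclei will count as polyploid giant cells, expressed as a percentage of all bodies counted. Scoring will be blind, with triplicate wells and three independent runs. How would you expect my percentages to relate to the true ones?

Let's start with what our score responds to: a large outline containing several nuclei or one big one. What else could look like that? Poly-HEMA prevents attachment, and 4T1 are cohesive epithelial cells, so they will stick to each other within about a day. As the clusters compact, their internal borders become hard to see. An aggregate of ordinary cells can then pass for a multinucleated giant, and unstained nuclei are difficult to resolve in either.

Now suppose we had no giants at all. We would still score plenty, even in the sham wells. Our denominator also shrinks, because fifty clustered cells count as one body. With true giants probably a small minority without radiation, even modest clumping would swamp them. Dead-cell debris is a lesser problem, since most is small or ragged.

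Could we subtract the sham? Unfortunately, the error differs between arms. Ten grays should produce real giants, some hidden within clusters, while also changing survival and cluster growth. Sham clusters will tend to grow into larger spheroids.

We should therefore expect overestimates, especially in the shams, and a distorted radiation effect that no fixed factor can correct. If suspension matters, we should dissociate the cultures at each time point and measure DNA content by flow cytometry, with viability and doublet gating, counting cells above the normal 4T1 G2/M peak. Membrane and nuclear staining can confirm that these are single cells. Otherwise, we can use adherent cultures with those stains and count giants per cell.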